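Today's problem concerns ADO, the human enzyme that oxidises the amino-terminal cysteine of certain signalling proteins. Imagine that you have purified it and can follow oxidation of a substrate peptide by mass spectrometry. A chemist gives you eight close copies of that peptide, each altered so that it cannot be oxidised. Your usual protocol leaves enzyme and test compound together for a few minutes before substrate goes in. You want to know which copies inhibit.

Change the order before you pipette anything. Put each copy in with the substrate, so that the enzyme meets both at once.

Why? With the related plant enzyme PCO4, a few minutes alone with an unreactive mimic can raise the rate several-fold, enough to disguise an inhibitor as an activator. Binding may leave the enzyme in a faster conformation that outlasts the mimic's departure. Your vehicle control cannot cancel that, because it never saw the mimic.

Run your usual preincubation too, as a separate condition, and give both orders vehicle and unrelated-peptide controls. Take early, linear slopes, and divide each candidate's rate by its own vehicle rate. A hit is a ratio below one, beyond control scatter, on simultaneous addition. Confirm it by dose-response in that order. A ratio near one still allows binding.

If preincubation raises the ratio more than it does for the unrelated peptide, suspect priming. If it lowers the ratio, suspect slow inhibition. The evidence comes from one plant enzyme, so try a few ADO candidates both ways first. If the orders agree, you may keep preincubating.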